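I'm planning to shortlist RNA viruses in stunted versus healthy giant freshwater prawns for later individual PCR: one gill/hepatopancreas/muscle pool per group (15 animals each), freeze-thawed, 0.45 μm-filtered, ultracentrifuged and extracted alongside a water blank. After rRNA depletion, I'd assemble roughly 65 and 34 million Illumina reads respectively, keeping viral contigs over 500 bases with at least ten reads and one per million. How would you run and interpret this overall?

Apart from stunting, the most visible difference between these pools is the roughly twofold gap in depth, which could make a rare virus appear exclusive to the stunted group. One read per million corresponds to about 65 reads in the larger library and 34 in the smaller. Both exceed the ten-read floor, so the same relative threshold governs both. Assuming 150-base reads, 34 reads cover a 500-base contig roughly tenfold. Longer genomes near the limit could assemble unevenly, but mapping both libraries to one contig set largely removes that asymmetry. Depth should therefore affect only marginal sequences, while a virus replicating substantially in these tissues is likely to be well above the cutoff.

The background may also differ. Smaller animals can contribute different tissue proportions, and residual host RNA and rRNA depletion vary between preparations. These effects do not cancel in reads per million and could plausibly shift ratios severalfold. One heavily infected animal can likewise dominate a pool. That would undermine claims about load or prevalence, but matters little for an inclusive shortlist followed by individual testing.

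The plan is suitable as it stands. Pool equal tissue masses, retain material from each animal, and process both pools and the blank together. Trim reads, remove host and residual rRNA sequences, build one nonredundant contig set, and identify viruses by nucleotide and protein similarity, including polymerase searches. Map all three libraries back, keep contigs passing the thresholds in either pool, and group those from the same virus. Discount sequences comparably represented in the blank, and flag likely dietary viruses or phages. Prioritise abundant or strongly stunting-enriched candidates without discarding shared ones, and read zero counts as not detected. Individual RT-PCR or RT-qPCR on all 30 prawns will then show which candidates are associated with stunting, though not whether they cause it.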